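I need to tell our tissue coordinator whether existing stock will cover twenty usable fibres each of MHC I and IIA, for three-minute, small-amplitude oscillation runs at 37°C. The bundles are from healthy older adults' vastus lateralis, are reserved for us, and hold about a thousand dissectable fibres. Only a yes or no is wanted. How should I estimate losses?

The quick way is to assume the worst from what is commonly said about warm fibres. Figures lifted from other methods can be far too gloomy, because damage depends on treatment, and this one may well be. With glutaraldehyde-fixed ends, a first contraction at 15°C and tiny movements, either type loses only about 5%. That would matter if I were booking time or choosing a temperature.

Could it change today's answer? Suppose that four in five fail. Slow fibres are the scarcer type, at about 35%, so I would need 20/(0.20 × 0.35), or roughly 290 fibres. We have over three times that, and a better survival rate only widens the margin. The rough, pessimistic estimate is enough, and I'll tell the coordinator yes.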